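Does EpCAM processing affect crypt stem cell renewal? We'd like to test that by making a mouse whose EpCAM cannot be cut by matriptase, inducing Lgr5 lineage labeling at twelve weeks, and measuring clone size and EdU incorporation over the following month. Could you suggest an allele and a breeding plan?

Most people would turn Arg80 and Arg81 into alanines and check abundance, localization and dimerization. That mutant passes those checks, yet homozygotes die at two to three weeks with a gut as leaky as a knockout's. You would get no adults.

Use R80Q or R80L, and confirm resistance beside wild type in cells expressing matriptase. Before introducing the reporter, compare homozygotes with wild-type littermates, Epcam knockouts and intestinal matriptase knockouts. Follow survival and examine gut structure and permeability around three weeks, making sure the knockouts separate. Discard a line that resembles Epcam loss. Blot crypts as well, since tissue can retain cleavage that cells don't reveal.

Your timetable must also change. Single mutants live only two to three months and have colonic damage and a milder leak. Injury can itself alter proliferation, so score damage alongside clones and keep the matriptase knockout for comparison, remembering that similarity won't establish mechanism.

Go with R80Q, label at about six weeks, and use a short chase.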